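A treatment can move a readout without moving what it stands for. In bacteria lacking export pumps, a gene used to signal iron hunger rises because an envelope stress response also controls it. Other iron-regulated genes stay flat, exposing the false alarm. In mammalian cells, destroying two gene-activating cofactors can boost production of an introduced protein. The surplus may conceal weaker binding to chromosomes, making the cofactors seem unnecessary. Both signals have a second input.

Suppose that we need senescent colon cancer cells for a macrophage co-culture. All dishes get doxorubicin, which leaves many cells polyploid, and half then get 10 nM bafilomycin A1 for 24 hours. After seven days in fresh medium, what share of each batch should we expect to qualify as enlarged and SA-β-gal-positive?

Qualifying depends on machinery that one treatment targets, so the score can shift while the cells' state holds. Here the second input is the lysosome, which houses the staining enzyme. Unlike those inflated signals, this one is known to collapse, probably through lasting enzyme disruption. Expect many doxorubicin-only cells to qualify, but almost none a week after bafilomycin, although they otherwise still look senescent. To avoid discarding usable batches:

1. Remove SA-β-gal from the definition.
2. Measure DNA content with propidium iodide, reporting cells above 4C as a fraction and per dish.
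3. In parallel wells, score enlarged, p21-positive cells that remain unlabelled after 24 hours of EdU.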